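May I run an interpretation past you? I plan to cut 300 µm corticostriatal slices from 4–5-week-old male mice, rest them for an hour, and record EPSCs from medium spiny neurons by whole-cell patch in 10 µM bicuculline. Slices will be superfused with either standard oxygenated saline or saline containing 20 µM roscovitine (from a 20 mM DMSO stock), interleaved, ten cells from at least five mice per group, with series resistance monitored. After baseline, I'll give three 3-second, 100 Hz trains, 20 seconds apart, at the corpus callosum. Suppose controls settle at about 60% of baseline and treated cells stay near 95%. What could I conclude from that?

I first ask whether this preparation has what the protocol relies on. High-frequency corticostriatal depression was characterised largely in rat slices, and it needs surviving cortical fibres, dopamine signalling, postsynaptic depolarisation and endocannabinoid release. Mice aged 4–5 weeks have that machinery. Whole-cell dialysis can weaken plasticity, but interleaved controls settling at 60% would show that induction works under your conditions.

Next I consider the solvent, since only the treated slices receive it. A 20 mM stock diluted to 20 µM gives 0.1% DMSO. To explain your result, that would have to remove about 35 of the 40 percentage points of depression. This concentration is routinely compatible with synaptic plasticity in slices, and although subtle effects are possible, near abolition is very unlikely. I would add matching DMSO to the controls, but its absence would not overturn the finding.

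I also wonder how roscovitine would be acting. It inhibits Cdk5, the obvious candidate in mature neurons, but at this concentration it can also affect other kinases and voltage-gated calcium channels, which could change transmitter release or induction. That limits the mechanism you can name without undermining the drug effect itself. A rising EPSC during wash-in could conceal depression, but it would need to be large, roughly 60%, and continue after the trains. A flat baseline in the drug would make that unlikely.

I would conclude that 20 µM roscovitine largely prevents the long-term depression induced by high-frequency stimulation at these synapses, reducing it from about 40% to about 5%. That is consistent with a requirement for Cdk5, although establishing this would take a structurally unrelated inhibitor or genetic removal of the kinase. Bath application also leaves open whether the drug acts in the recorded neuron, the cortical terminals or the dopamine terminals.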